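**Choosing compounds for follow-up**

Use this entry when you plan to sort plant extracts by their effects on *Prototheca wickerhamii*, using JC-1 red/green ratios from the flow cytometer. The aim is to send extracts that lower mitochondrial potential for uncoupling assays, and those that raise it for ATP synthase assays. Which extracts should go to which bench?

Most people would sort by whether the ratio rose or fell, but that can misroute extracts.

1. Include vehicle and CCCP in every run, because this depolarizer can raise the ratio in at least one strain of this alga.
2. Sort by direction only if CCCP clearly lowers the ratio and treated cells are intact and free of extract fluorescence.
3. Never swap the two groups after a failed control, because the dye may not be tracking potential.
4. Without a working control, record shifts as possible mitochondrial perturbations of unknown direction, and keep both follow-up routes open.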